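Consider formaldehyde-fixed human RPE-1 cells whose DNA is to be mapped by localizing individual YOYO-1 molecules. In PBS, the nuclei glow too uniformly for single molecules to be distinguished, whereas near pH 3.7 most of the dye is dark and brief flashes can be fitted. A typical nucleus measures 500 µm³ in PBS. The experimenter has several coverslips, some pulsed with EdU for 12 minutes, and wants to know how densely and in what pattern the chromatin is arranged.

Generate the acid slowly on the specimen with glucose oxidase. The reason follows from what a localization records.

Each flash marks where DNA lies at the moment of imaging. If preparation changes the volume from V to fV, then N localizations have density N/(fV), and uniform contraction multiplies lengths by the cube root of f.

Fixation suggests f = 1, and osmotic reasoning suggests f > 1 in dilute acid. Yet an abrupt move to pH 3.6 gives f near 0.6 within ten minutes, for reasons not established. Our nucleus would become 300 µm³, with density about 1.7 times N/V and lengths about 16% shorter. This factor is a rough guide from one fixed human line, useful only for abruptly acidified samples without paired measurements. Because contraction may be uneven, dividing it out need not recover the pattern.

We therefore need f close to 1 at the pH that produces flashes. A slow approach comes much closer, and also avoids much of the background and rapid bleaching. That leads to the procedure.

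1. Permeabilize the cells, digest RNA with RNase, and attach a spectrally distinct dye to the EdU. Apply about 12 nM YOYO-1 for 45–60 minutes so that it reaches the center, then wash.
2. Collect 3D confocal stacks in PBS.
3. Seal the sample in newly prepared PBS with 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase. Aged mixture has already turned acidic.
4. Allow three to five hours, monitoring a duplicate as it falls toward pH 3.7.
5. Once brightness is near 20% of the original and flashes are isolated, acquire at 1–2 kW/cm² near 490 nm.
6. Restack the same nuclei and calculate f as the later volume divided by the earlier one. Compare focus counts and nearest-neighbor spacing too, remembering that missing about a tenth of the foci inflates spacing.

Agreement supports preservation at confocal resolution, though finer scales remain unproven.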